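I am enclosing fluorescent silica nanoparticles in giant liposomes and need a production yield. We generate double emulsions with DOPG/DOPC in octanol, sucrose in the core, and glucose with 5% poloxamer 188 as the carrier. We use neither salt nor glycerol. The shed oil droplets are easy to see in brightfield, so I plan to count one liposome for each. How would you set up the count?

Counting shed oil is convenient, but it scores burst liposomes as successes. In glycerol-free mixtures, 5% poloxamer can cause bursting during oil separation. Outcomes vary enormously and inexplicably between labs, so test a small sample with soluble dye and labelled lipid, counting only filled vesicles.

If yours burst, try 0.1% w/v in the carrier. If oil caps then persist, try slow, confined flow (about 1 mm/s), extra lipid or anionic charge, or centrifuging at 2,000 × g for one minute. Only one setup supports those remedies, so count again afterwards.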